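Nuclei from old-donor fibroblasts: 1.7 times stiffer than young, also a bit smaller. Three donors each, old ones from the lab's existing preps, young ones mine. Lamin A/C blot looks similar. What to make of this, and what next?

I wouldn't attribute this to age yet, because donor age is completely confounded with who made the preps and probably how they were stored. Isolated nuclei kept at −80 °C in 70% glycerol can stay shrunken even back in their original buffer, and the denser chromatin could account for much of your stiffness gap. A different buffer could also produce both smaller and stiffer nuclei, since chromatin compaction is sensitive to magnesium, polyamines and dehydration. Similar lamin A/C argues against a large change in abundance, but says little about its organisation or about chromatin.

I'd proceed in this order:

1. Compare the prep records. Look for freezing, glycerol, storage time, detergent, buffer, passage and confluence. If the old-donor nuclei were frozen in glycerol and yours were fresh, that is the leading explanation, even if you measured both in the same buffer.

2. Reanalyse what you have. Plot stiffness against size for each donor and compare nuclei of similar size. If this is AFM, use each nucleus's own width and height, fit to about 10% of that height and account for curvature, since thinner samples feel the substrate more. A gap that disappears points to geometry or compaction.

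3. Prepare all six yourself from cells, which is the decisive test. Match passage and confluence, use one batch of buffer, and isolate an old and a young donor together each day. Measure about 20 to 30 nuclei per prep that day, blinded, ideally with two or three preps per donor.

4. If the old-donor cells are unavailable, put your young cells through the lab's original isolation and storage protocol, keeping a fresh portion for comparison, since how much fibroblast nuclei shrink is uncertain. Shrinkage and stiffening would show that handling can explain the result. Any existing young-donor preps of the same vintage would be an even quicker check.

5. If the difference survives matched preparation, stain for H3K9me3, H3K27me3 and lamin B1, and check senescence and cell cycle distribution. Senescent fibroblasts usually have larger nuclei, so senescence alone fits poorly.

Use donors as your replicates and plot each donor's median. With three per group, one unusual line can drive the result, so add donors before investing in a mechanism.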